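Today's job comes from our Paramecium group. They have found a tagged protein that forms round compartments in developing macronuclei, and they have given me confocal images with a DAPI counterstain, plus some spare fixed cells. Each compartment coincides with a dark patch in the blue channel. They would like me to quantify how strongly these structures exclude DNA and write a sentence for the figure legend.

So far I only know that the patches give little DAPI signal. In Tetrahymena, Pdd1p heterochromatin bodies look similarly dark, yet anti-DNA antibody stains them intensely and hybridization finds germline-limited DNA there. They probably concentrate DNA. I cannot assume that carries over, because some dark compartments, including nucleoli, really are DNA-poor.

I need an independent kind of label. A second dye might repeat a bias that nobody has explained, so I will use an antibody recognizing double-stranded DNA generally. I will titrate it and the permeabilization to a steady contrast, verify DNase sensitivity and RNase resistance, and omit it once to check crossover from the tag.

With outlines taken from the tagged protein, I will calculate (compartment mean − background) / (nucleoplasm mean − background) for antibody and DAPI alike. Two low ratios would support depletion, provided the antibody gets inside. An antibody ratio above one would suggest that DAPI is missing DNA, and I would follow up with in situ hybridization for candidate sequences.

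Until then, my legend will say only that the compartments stain weakly with DAPI.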